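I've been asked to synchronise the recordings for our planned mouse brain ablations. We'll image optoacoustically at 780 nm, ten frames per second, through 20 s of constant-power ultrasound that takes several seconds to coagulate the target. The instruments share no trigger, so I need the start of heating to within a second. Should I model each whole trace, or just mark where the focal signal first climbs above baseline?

I'd be treating brightness as a stand-in for heat while the heat alters the material, and such proxies can reverse. Coagulating brain can dim under continued sonication, probably because scattering keeps light out. Reports are mixed, so someone sizing lesions would need to check for that downturn against histology.

But my event comes first. Tissue has to warm before it coagulates, and nothing the trace does seconds later can move its initial rise. The simple way will do. I'll take 10 s of baseline, find the first sustained climb above its noise, and align the recordings on that frame.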